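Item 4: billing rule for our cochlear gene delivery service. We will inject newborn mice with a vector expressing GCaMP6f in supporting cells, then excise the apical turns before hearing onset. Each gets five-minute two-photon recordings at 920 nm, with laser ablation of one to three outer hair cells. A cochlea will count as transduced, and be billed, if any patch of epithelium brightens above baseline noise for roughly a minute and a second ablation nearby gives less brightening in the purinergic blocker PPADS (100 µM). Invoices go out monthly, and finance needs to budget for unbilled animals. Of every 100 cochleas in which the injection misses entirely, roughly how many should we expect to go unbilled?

A completely missed cochlea contains no GCaMP6f, so the forecast depends on whether tissue without an indicator can satisfy both conditions. Ablation will still release ATP and launch a calcium wave, but that wave will not itself fluoresce. However, intense focused laser light commonly creates broadly fluorescent products at a burn, and injured tissue changes shape, moving autofluorescent material through the focal plane. The rule accepts any patch above noise, including the lesion, and requires neither baseline expression nor spread through supporting cells.

Duration offers partial protection. A brief flash would fail, and a permanent scar would fail if a return to baseline were demanded. None is explicitly required, though, and damage fluorescence can bleach or drift out of focus over about a minute. Many misses could therefore pass the first condition.

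PPADS appears to supply specificity, but the second response only has to be smaller. Two lesions of one to three cells will differ, giving a smaller second signal about half the time with no drug effect. PPADS is also a coloured compound that absorbs blue-green light, so it can dim the collected emission, and it can reduce ATP-driven tissue movement. Both effects favour billing without any transduction.

For scale, if 80 to 90 percent of misses show acceptable brightening and 70 to 90 percent of those look weaker in PPADS, roughly 55 to 80 percent are billed. These inputs are judgements, with the first the less certain.

Expect only about 30 of every 100 missed cochleas to go unbilled under this wording. That figure is rough, but I am fairly confident it is well below 100, because laser damage risks passing both tests. Before invoicing, rewrite the rule to require cell-shaped GCaMP signal in supporting cells away from the lesion, exceeding that in identically ablated uninjected cochleas, and then budget for nearly all misses going unbilled.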